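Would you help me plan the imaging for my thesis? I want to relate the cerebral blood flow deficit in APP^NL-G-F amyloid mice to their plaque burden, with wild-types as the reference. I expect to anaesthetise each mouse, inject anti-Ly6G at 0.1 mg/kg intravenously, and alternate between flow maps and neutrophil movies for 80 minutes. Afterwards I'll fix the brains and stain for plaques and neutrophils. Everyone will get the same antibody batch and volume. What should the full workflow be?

The standard approach is to label every mouse alike and trust any side effect to drop out of the comparison. That works only if the genotypes react equally. In anaesthetised APP^NL-G-F mice, your dose pushes cerebral flow up within 1.5 hours, while wild-types show no detected increase. You could be relating plaques to a deficit that you had already partly treated.

Here is the workflow I would use.

1. Acquire resting flow maps before the antibody goes in. This is the most important change and the first remedy to try. If it won't fit into your session, use an antibody-free cohort for the flow and plaque measurements.

2. Check the label in your own model mice, because results differ between labs. After their baseline maps, give some your anti-Ly6G dose and others an equal volume of vehicle. Keep the anaesthesia and handling the same.

3. Follow both sets for your usual 80 minutes. Subtract each animal's baseline from its later flow, and compare the changes between sets. A bigger rise after antibody means that labelling alters your readings. Stable wild-type maps cannot replace this step, since it is the model mice that respond.

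4. Make the neutrophil movies after the resting maps are complete. An effect on the number or duration of capillary blocks isn't established, so describe any such counts as obtained after labelling, without assuming that they were changed or spared.

5. Fix and stain as planned. Antibody applied only to fixed tissue cannot influence the flow you recorded in life.

6. If a mouse lacks a usable baseline, keep its later maps out of the main analysis. Present any deficit from such maps as the deficit after anti-Ly6G, noting that it may understate the untreated one.

For the central figure of your thesis, plot plaque burden against flow recorded before any antibody was given.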